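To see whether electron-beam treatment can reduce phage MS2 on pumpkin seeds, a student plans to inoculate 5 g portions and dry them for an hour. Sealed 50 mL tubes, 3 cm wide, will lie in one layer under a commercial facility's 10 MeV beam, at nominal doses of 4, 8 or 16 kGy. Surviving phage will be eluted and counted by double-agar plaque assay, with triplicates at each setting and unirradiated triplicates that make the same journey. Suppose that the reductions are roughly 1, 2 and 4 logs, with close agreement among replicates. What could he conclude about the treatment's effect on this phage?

Your student's plaque assay counts phage that both come off the seeds and remain infectious, so drying, transport or poor elution could all mimic killing. However, the travelling controls share those losses. If the beam did nothing, all groups would have similar titres. Irradiation would have to make recovery ten-thousandfold worse to mimic the top result, which is implausible at doses that leave seeds largely intact. Beam heating, roughly ten degrees at most, is also too small to explain it.

I also considered whether some seeds might be shielded. Electrons at 10 MeV treat roughly 3 to 4 cm of water-density material effectively, and a single layer of tubes holding loose seeds presents less than that. The absorbed dose could differ from nominal by perhaps a few tens of percent, which would shift the slope without changing the conclusion. A substantial protected fraction would also make the curve flatten, and it doesn't.

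He can conclude that the treatment inactivates MS2 on these seeds in an approximately log-linear way, at about 4 kGy per log, reaching about 99.99% at 16 kGy. He should report that figure in terms of nominal dose unless the facility supplies dosimetry, and for these drying conditions.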